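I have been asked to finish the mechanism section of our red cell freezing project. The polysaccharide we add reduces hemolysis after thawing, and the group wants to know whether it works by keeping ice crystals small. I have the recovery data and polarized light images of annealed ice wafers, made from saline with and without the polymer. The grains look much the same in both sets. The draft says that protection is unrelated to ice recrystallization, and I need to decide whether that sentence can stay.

It can't stay yet. Our vials contain cells, and those wafers didn't. A polymer that does nothing in saline can still inhibit recrystallization when cells are present, so I need to test the complete mixture.

1. I will prepare saline, polymer in saline, cells in saline, and polymer plus cells. Without the third group, I could mistake simple obstruction by cells for a joint effect.
2. I will wash the cells, match their density between groups, and use the polymer concentration that protects them. I want our freezing density and a series around it, with 8% hematocrit as a reference.
3. I will drop 6 μL from about 1.5 m onto a slide at −78 °C and anneal at −8 °C for 20 minutes.
4. Under polarized light, I will average the sizes of the ten largest crystals per field to get G, using at least three independent replicates.
5. I will compare G(polymer + cells)/G(cells) with G(polymer)/G(saline). If the first ratio is clearly below both one and the second, inhibition depends on cells. The formal test is the interaction in a two-way analysis of variance on log G.
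6. To confirm, I will add sucrose to 60% by weight to all four groups, freeze 6 μL rapidly between slides, and image every two minutes for 50 minutes at −8 °C, looking for slower growth in the combination.

The evidence for this effect is narrow, so our polymer may not show it. If the combination is inactive at our freezing density, the case against the mechanism is much stronger. If only the combination is active, I will report inhibition with cells that may contribute to protection, since smaller grains don't prove the cause of better recovery.

For now, the draft will read, "The polymer alone showed no detectable inhibition, and its activity with cells remains untested."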